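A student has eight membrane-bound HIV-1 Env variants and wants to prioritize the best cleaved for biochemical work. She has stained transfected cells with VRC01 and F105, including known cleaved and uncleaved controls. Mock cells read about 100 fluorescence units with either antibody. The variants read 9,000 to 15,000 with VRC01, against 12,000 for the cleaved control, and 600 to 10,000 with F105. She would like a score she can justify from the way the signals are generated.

Rank the variants by mock-subtracted VRC01 fluorescence divided by mock-subtracted F105 fluorescence.

To see why, write each reading as background plus bound antibody. At fixed staining conditions, binding is roughly proportional to the amount of surface Env, E, and to the accessibility of the epitope.

After background subtraction, the VRC01 signal is V = aE, where a combines accessibility and detection efficiency. VRC01 recognizes both cleaved and uncleaved Env. F105 mainly recognizes the fraction u that is uncleaved or open, so its signal is approximately F = buE, with its own factor b.

Dividing gives V/F = a/(bu). Expression cancels, and if a and b are similar among variants, a higher ratio means less uncleaved or open Env.

This argument breaks down when a approaches zero, as can happen when glycan 197 shields the CD4 binding site. A cleaved Env then gives two near-background readings, even if VRC01 neutralizes it. In that case, PGT151 and non-neutralizing binding must each be judged against 2G12 or PGT121. Here, however, every VRC01 reading is at least ninety times mock and close to the cleaved control. The site is plainly accessible, and she can use the data she has.

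1. Subtract the matching mock value from each reading.
2. Calculate V/F for every variant and both controls. For illustration, readings of 12,100 and 1,100 would give 12,000/1,000, or 12.
3. Prioritize variants near or above the cleaved control. The scale depends on reagents and settings, so use controls from the same run.
4. Set aside variants near the uncleaved control as uncleaved or open.
5. Confirm the leaders by immunoprecipitating plasma membrane Env with a cleavage-independent antibody that binds them. Expect gp120 with little gp160, beside the uncleaned-up gp160 band of the uncleaved control. This tests cleavage directly, whereas the score measures epitope exposure.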